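Lead acetate paper darkens above bacteria that release hydrogen sulfide. Aminooxyacetate, added to inhibit a sulfide-making enzyme, can darken it further, probably because it also inhibits related enzymes that consume sulfide. In general, an inhibitor's observed effect is the sum of everything it does to the readout.

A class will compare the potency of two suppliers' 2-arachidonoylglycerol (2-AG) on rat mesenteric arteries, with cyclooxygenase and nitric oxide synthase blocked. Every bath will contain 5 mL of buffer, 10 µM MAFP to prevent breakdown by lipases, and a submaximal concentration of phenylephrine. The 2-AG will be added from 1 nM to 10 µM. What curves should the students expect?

This plan also counts on an inhibitor doing just one thing, so match the parts.

| Part | Bacteria | Arteries |
|---|---|---|
| Intended action | Less sulfide made | Less 2-AG destroyed |
| Additional action | Probably less sulfide consumed | Relaxation, cause unknown |
| Shared readout | Paper colour | Tension |

The table cannot predict the direction of the arterial effect. That comes from a thinly supported report that MAFP relaxes these vessels above 30 nM. At about 300 times that level, students risk either a drifting contraction that flatters both batches or too little tone to compare them.

**What to remember:** MAFP's own relaxing action limits how much can go in the bath, and adding phenylephrine may restore tension without removing the confound. Use 30 nM for 40 minutes, which is sufficient to enhance the response. Beforehand, check MAFP alone against vehicle over a whole run, lowering it if tone declines. Sound 2-AG should then give half its maximal relaxation near 0.3 µM.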